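To measure how much alpha-synuclein has left nerve terminals, microscopists stain brain sections with an antibody. Where the protein is aggregating, an antibody that binds beside the aggregate core can show apparently bare terminals, which a second antibody shows to be merely dimmer. Aggregation possibly conceals the first site.

Users staining fly larvae meet something similar. The protein Basigin appears in nerves but not in the epidermis, unless antibody is applied before fixative. Nobody knows why, although masking is a candidate. In both examples, a reagent that works well in one context misses its target in another.

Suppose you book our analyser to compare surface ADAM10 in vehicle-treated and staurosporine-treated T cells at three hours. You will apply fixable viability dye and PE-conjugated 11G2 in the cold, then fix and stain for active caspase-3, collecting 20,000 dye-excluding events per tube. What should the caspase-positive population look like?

Your panel also asks a lone antibody to perform equally in two contexts, and reduced access would be indistinguishable from reduced protein. Healthy cells are your well-stained controls, and apoptotic cells are your apparently bare terminals or epidermis. Expect most of them to look negative, tempting you to report that ADAM10 has been removed. Yet ADAM10-dependent shedding rises in such cells. Exposed phosphatidylserine probably moves the epitope too near the membrane, so staining before fixation offers no protection here.

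We advise against comparing live and apoptotic abundance with 11G2 alone. Borrow the microscopists' remedy and bring a second antibody to a separate extracellular site, validated by surface biotinylation and on knockout cells. Compare background-corrected apoptotic-to-live ratios, where masking should leave 11G2's much the lower. If you have only 11G2, label the result "11G2 epitope accessibility" and state that abundance is undetermined.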